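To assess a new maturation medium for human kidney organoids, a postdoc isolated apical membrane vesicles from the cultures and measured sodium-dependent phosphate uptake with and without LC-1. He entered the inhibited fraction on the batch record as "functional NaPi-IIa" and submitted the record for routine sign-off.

That label is unsupported, because LC-1 also shuts down NaPi-IIb and NaPi-IIc. In vesicles from human kidneys, this inflates NaPi-IIa by around 20–40 percentage points. The excess in organoids is uncertain, so he should measure it by assaying vehicle, NaPi-IIa-selective BAY-767 and LC-1 in parallel. With the respective sodium-dependent uptakes called V, S and P, the NaPi-IIa fraction is (V − S)/V, the NaPi-IIb/c fraction is (S − P)/V, and P/V lies outside the SLC34 family. Until then, his entry should read "total SLC34 activity."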